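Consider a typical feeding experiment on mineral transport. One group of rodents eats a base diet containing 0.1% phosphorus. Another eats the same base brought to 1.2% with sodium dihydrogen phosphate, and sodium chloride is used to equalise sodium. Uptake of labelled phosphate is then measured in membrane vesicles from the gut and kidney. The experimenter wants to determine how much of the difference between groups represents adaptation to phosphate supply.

Each uptake value arises from an animal responding to everything in the added salt. The extra 11 g of phosphorus per kilogram, divided by 31 g/mol, is 355 mmol. About 80% of dihydrogen phosphate releases a proton at blood pH, yielding roughly 280 mmol of acid. Subtracting the sodium control therefore leaves phosphate and acid effects combined.

To separate them, supply phosphate already in the proportions found at the target pH. The ratio of dibasic to monobasic forms is 10^(pH − pKa), so

dibasic molar fraction = 1/(1 + 10^(pKa − pH)).

An effective pKa near 7 gives 0.61 at pH 7.2. A practical starting mixture is 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Because food also buffers, adjust both finished diets to equal pH in identical slurries. Balance both cations, and check urine pH and blood bicarbonate for residual acid load.

This derivation establishes confounding, but cannot show that acid raises intestinal uptake. Evidence for that is limited and conflicting. Test it by feeding base, acidic and matched diets concurrently, attributing a rise to phosphate only if it survives matching.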